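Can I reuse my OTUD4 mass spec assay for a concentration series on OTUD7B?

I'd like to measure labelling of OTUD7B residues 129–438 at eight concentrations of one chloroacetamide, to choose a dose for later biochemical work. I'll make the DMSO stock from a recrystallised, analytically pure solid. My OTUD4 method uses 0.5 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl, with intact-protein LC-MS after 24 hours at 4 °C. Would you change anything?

You can use it as it stands. The known trap in moving from OTUD4 to this OTUD7B construct concerns unpurified libraries in which hydroxylamine has been used to destroy leftover activated ester. OTUD7B loses its intact-protein signal with those mixtures while OTUD4 tolerates them, something learned during screening and not from a controlled side-by-side test. You are dissolving a pure solid, so your experiment has no quench in it and that problem does not arise.

Make a twofold dilution series in DMSO, for example to give final concentrations from 100 µM down to about 0.8 µM. Add the same volume to every sample so that the solvent content stays constant, and include the usual DMSO-only point. For each deconvoluted spectrum, divide the adduct intensity by the total for free and labelled protein, then plot that fraction against concentration.

Run the eight points with your existing buffer and LC-MS method, and take the lowest concentration that reaches the labelling you need as your dose for a 24-hour preincubation at 4 °C.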